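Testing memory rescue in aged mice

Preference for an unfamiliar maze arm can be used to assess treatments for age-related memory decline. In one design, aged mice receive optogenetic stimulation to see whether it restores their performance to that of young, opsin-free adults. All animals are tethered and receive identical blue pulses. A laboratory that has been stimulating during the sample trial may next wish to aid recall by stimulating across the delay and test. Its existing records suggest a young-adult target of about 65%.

The target must be established again under the new timing. Healthy, opsin-free mice can show normal preference after sample-trial light yet perform at chance when light spans the delay and test. Young and aged animals would then look alike, leaving no measurable age deficit to rescue.

Visible flashes may compete with unrewarded exploration, even at a few milliwatts. This explanation has not been tested directly, and the small body of evidence does not separate delay light from test light. Other wavelengths or thorough shielding might avoid the loss. The following procedure checks the local apparatus.

1. Score novel-arm time as a percentage of time in both goal arms. Adopt 50–55% as a cautious working estimate for illuminated young controls.

2. Enclose the implant and connector in opaque material, and introduce the flashes outside the maze. Both measures are reasonable but unvalidated.

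3. Before committing aged animals, assign tethered, young, opsin-free mice to no illumination, sample illumination, or delay-and-test illumination. This is the decisive step. Continue only if the third group scores clearly above 50%.

4. Size the experiment from that group. If untreated aged mice are at chance and treatment should restore a fraction f of youthful preference, the expected gain is D = f × (young mean − 50). Allow about 16 × SD²/D² per group for 80% power at a two-sided 5% level. With an illustrative SD of 15 and full rescue, a target of 65% needs 16 mice, whereas 55% needs 144.

5. If young controls remain near chance, return to studying encoding, or consider object recognition or rewarded T-maze alternation. These assess related but distinct abilities.

6. In the completed experiment, confirm that young controls exceed chance under each schedule before comparing aged opsin and opsin-free groups. If all groups are at chance, the assay has failed and the treatment's value remains unknown.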